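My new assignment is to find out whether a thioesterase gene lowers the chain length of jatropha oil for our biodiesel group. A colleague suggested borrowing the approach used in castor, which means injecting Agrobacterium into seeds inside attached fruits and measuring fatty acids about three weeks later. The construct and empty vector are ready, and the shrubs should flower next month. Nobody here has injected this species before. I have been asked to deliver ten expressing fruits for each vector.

The biggest decision is seed age, because the seeds have to outlive the injection by 20 days. I would like expression to precede oil filling, but in castor that fails: nearly everything injected 20–30 days after pollination aborts, perhaps because the endosperm is still dividing. The castor compromise is about 40 days, when oil synthesis is quickest. Even then, with dilute bacteria and a vent, one should expect to lose 50–60% of fruits. That guidance has a slim basis, and jatropha needs its own age comparison.

1. I'll tag flowers at pollination and open spare fruits at intervals, looking for distinct endosperm that is gaining oil rapidly and is not drying.
2. I'll grow AGL1 carrying each vector to an optical density of 0.2, pellet it, and resuspend it in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
3. I'll pilot the stage I identified, plus ages five days either side. I'll pass a 0.33 mm needle through the fruit wall into the endosperm and make a second hole in the seed for pressure relief. Castor takes about 300 µL, but these are only starting settings here.
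4. I'll count abortions through all 20 days, since seeds alive on day five may still be lost. The earliest age with enough expressing survivors becomes my injection age.
5. I'll size the main run as fruits needed ÷ (survival fraction × expressing fraction). Placeholder values of 0.4 and 0.5 give 50 fruits per vector, which I'll revise after the pilot.
6. I'll inject both vectors at that age, log losses, harvest after 20 days, confirm expression and compare fatty acids.

Oil stored before injection will dilute any shift in chain length. I also need to compare abortion between vectors, because unequal losses could leave me with unrepresentative seeds.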